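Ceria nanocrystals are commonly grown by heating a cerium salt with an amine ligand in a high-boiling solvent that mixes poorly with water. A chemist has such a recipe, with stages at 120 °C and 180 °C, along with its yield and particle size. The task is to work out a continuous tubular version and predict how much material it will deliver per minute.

The telling detail is that a solid forms inside a narrow channel. Pumped alone, the mixture clogs it, so something must carry the product out.

Water divides the organic feed into droplets. At atmospheric pressure it also boils at both reaction temperatures, expanding more than a thousandfold, while the solvent stays liquid. The droplets can thus keep reacting while vapor propels them. This mechanism is inferred, but it implies that pressurizing to prevent boiling could sacrifice the benefit.

Accordingly, join 2 mL/min of precursor with 1.5 mL/min of water before heating. Use 1 mm tubing, allowing 3 m per temperature and 3 m for cooling, and secure the open end in a vented, shielded receiver.

Each cerium ion yields at most one oxide unit, so maximum output equals concentration × precursor flow × 172 g/mol. At 0.05 M, that is 17.2 mg/min. Compare this with your powder rate after thermogravimetric correction. Residence time cannot be derived so simply, because expansion invalidates volume divided by flow. Measure it with a tracer.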